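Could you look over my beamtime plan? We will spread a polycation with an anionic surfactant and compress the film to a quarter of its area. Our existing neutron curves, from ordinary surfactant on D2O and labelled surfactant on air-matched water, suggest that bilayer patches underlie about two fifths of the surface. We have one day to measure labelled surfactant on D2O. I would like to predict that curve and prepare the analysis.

The usual approach carries one structure into every contrast, but isotopic substitution may change patch coverage, and two matching contrasts cannot vouch for another. Your patches could drop below detection. Simulate each composition from zero to beyond your estimate. For the new curve, begin with just the monolayer and its bound polymer, deleting the bilayer and the polymer below it. Afterwards, share monolayer parameters and all thicknesses, but give each contrast its own bilayer and underlying polymer fractions, including zero. The effect is not established for every mixture, so retain this freedom only if it clearly improves on a fully shared fit.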